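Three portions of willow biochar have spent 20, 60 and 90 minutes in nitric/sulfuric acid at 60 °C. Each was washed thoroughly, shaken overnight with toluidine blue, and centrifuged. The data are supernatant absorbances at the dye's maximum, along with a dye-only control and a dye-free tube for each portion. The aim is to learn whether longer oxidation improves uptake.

A quick ranking could credit the harshest treatment with removing dye that never left solution. To see why, write the absorbance in a 1 cm cell as

A = εf × Cfree + εb × Cbound + B.

Here B is the color of soluble fragments, which strongly oxidized biochar can shed despite washing. Cbound is dissolved dye attached to them, and each ε is an absorptivity. The dye-free tube cancels B alone. What remains tracks total dissolved dye only if Cbound is negligible or εb equals εf.

Binding is an inferred explanation, but the band can move about 35 nm to longer wavelengths. For an illustrative Gaussian band 90 nm wide at half height, that cuts the reading by about a third.

The test follows directly. Record whole spectra for each portion, subtract its blank, and require the control's peak position and shape, within replicate scatter. Where shape and response hold, adsorption is 100 × (C0 − Cf)/C0, with C0 the control concentration and Cf the residual. Otherwise, report the shift and leave that portion unranked. Changing wavelength cannot help, because εb remains unknown.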